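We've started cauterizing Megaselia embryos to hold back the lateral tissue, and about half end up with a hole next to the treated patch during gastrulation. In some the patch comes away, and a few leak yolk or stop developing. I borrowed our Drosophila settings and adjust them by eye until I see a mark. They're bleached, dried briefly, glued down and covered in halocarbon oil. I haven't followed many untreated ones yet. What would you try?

I'd lower the dose first, since a visible mark may already mean damage that tears under tension. Try roughly 50, 70 and 100% of your usual exposure at fixed power, with about ten embryos each, focusing where the cells meet the vitelline membrane. Choose the lowest dose that holds through gastrulation. If patches come away without a wound, check the mark's depth. In Drosophila, focusing just 2 to 5 µm into the tissue gives only a temporary hold, and Megaselia may be similar.

Keep untreated embryos on every coverslip. If they also leak or stall, shorten the bleaching and drying, as Megaselia may not tolerate your Drosophila preparation.

Timing helps too. Immediate bubbles or leaks suggest laser damage, whereas healthy tissue that tears only when pulled may be overloaded by the anchor itself. In that case, spread gentler spots over a larger patch. Check with a membrane label or z-stack that the holes are real, because thin, spreading serosa can resemble a gap.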